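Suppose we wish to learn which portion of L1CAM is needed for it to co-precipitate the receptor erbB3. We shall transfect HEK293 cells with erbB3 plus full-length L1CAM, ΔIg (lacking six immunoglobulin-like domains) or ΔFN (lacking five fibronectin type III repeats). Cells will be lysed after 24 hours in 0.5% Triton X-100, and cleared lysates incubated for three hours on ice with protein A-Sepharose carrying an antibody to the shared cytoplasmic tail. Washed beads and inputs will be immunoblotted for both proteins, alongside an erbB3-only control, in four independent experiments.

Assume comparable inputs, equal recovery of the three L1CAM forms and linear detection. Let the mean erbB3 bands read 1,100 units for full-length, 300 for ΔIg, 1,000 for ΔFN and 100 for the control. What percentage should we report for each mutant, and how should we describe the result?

Let's follow erbB3 from the cell to the band. It first has to meet L1CAM, and a large deletion could hold L1CAM in the endoplasmic reticulum, which equal inputs would not reveal. To explain your result, misrouting would have to remove roughly four-fifths of the association. That is possible, but both mutants should retain the signal peptide, membrane anchor and tail, these domains fold largely independently, and ΔFN tolerates a similarly large deletion. Overexpressed erbB3 also passes through the same secretory compartments. I think sorting is the less likely explanation, though surface biotinylation would be worthwhile before you claim a binding site.

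At lysis, some protein may be left in the Triton-insoluble pellet, but comparable inputs show that similar amounts reach the beads. The antibody recognises the shared tail and recovers all three forms equally. Weak complexes may dissociate during incubation and washing, so the signal measures association that survives the procedure.

Finally, some erbB3 reaches the beads without transfected L1CAM. Your control puts that at 100 units, which should come off every reading, leaving 1,000 for full-length, 200 for ΔIg and 900 for ΔFN.

Report 20% of full-length for ΔIg and 90% for ΔFN. I would write that the Ig-like region is required for efficient co-precipitation of erbB3, whereas the fibronectin type III repeats are largely dispensable. ΔIg strongly reduces the association without abolishing it, and the experiment does not establish direct binding or that the Ig region is sufficient.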